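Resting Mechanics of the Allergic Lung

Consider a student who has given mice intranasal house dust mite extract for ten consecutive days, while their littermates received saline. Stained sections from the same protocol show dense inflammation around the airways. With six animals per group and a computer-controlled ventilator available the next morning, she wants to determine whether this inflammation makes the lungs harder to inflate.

Most investigators would begin with oscillometry or a partial pressure–volume loop. These show compliance losses of roughly 3% and 6%, too small to detect reliably in six mice, so a null result cannot establish normality. The same lungs are about 35% less compliant when measured from a gas-free start.

The student should therefore end with a terminal, full-range maneuver. The deeply anesthetized mouse receives pure oxygen and then has its airway sealed, each for about five minutes. Slow inflation to 40 cmH₂O precedes deflation to −10 cmH₂O. Compliance is the descending slope, ΔV/ΔP, at approximately 3–7 cmH₂O.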